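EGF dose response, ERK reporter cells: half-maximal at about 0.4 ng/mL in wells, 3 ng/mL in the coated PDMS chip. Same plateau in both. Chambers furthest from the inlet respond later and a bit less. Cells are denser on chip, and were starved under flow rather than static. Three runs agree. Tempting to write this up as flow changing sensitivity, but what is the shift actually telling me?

My best bet is that your cells see less EGF than you put in. A roughly sevenfold shift with the same plateau fits ligand loss that high doses overwhelm. Transit time could explain the later response downstream, but the weaker response suggests depletion.

Cellular uptake is the first suspect, because dense cells in a tiny volume can readily deplete EGF at these doses. Adsorption to tubing, PDMS and coating comes next. A real sensitivity change is possible, but density and starvation under flow could each cause one independently of shear during stimulation.

Run 0.5 ng/mL through a seeded chip and a coated, cell-free chip, and measure reservoir and early outlet fractions by ELISA. Loss without cells means adsorption, so preblock and include 0.1% BSA in both formats. Extra loss with cells means uptake, so seed fewer or deliver faster. Meanwhile, refit your existing data by chamber position. An EC50 that rises downstream supports depletion.

If delivery checks out, match density and starvation, then vary shear at a fixed flow rate by adding dextran, with a static dextran control. Changing flow rate alone alters both shear and supply. For now, report a higher apparent EC50 on chip.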